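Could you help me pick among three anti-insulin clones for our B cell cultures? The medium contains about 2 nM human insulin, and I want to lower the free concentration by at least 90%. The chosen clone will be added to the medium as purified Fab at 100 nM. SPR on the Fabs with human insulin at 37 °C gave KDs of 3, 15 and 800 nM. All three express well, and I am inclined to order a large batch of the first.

The usual approach is to take the lowest SPR KD, and its flaw appears when that number is used to predict binding by a B cell receptor. Membrane immunoglobulins can rank differently from their soluble versions, so receptor candidates need titration and dissociation measurements on cells. Your clone, however, will work as purified Fab in the medium, which is the form you measured. The B cells in the dish will not express it. Go ahead with the SPR ranking.

1. Review the sensorgrams as you normally would. Check that the concentrations bracket the KD, that replicates agree, and that a 1:1 model fits the reference-subtracted curves.

2. Estimate the free insulin. Fab is in fiftyfold excess, so the free fraction is approximately KD/(KD + Fab concentration). This gives 3/103, or about 3%, for the first clone. The second leaves about 13% free and the third about 89%. Only the first meets your target.

3. Check your margin. Binding 90% of the insulin requires free Fab at nine times the KD, which is 27 nM. Adding the 1.8 nM occupied by insulin brings the total to about 29 nM, so 100 nM leaves room for some inactive protein.

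4. Order the 3 nM clone as a sterile, low-endotoxin preparation. Confirm its concentration, and check for aggregates by size-exclusion chromatography.

5. Mix the Fab into the medium and let it equilibrate at 37 °C before adding cells. An hour is normally ample at this concentration.

6. Run parallel cultures with no Fab and with an irrelevant Fab at 100 nM, so you can separate insulin binding from any effect of adding protein.

You should be left with roughly 0.06 nM free insulin, and you do not need membrane constructs to make this choice.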